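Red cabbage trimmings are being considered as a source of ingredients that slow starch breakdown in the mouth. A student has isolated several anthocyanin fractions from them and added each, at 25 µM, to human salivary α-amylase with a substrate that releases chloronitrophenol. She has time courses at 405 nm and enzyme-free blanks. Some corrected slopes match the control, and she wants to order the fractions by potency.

An absorbance slope equals the reaction rate v multiplied by the signal per unit product, k. Therefore, sample slope/control slope = (k/k0) × (v/v0), where zero marks the control. A rise in k can cancel a fall in v, and blanks without product cannot reveal it.

This is one unproven explanation for why black carrot anthocyanins, even purified, can hide their own inhibition. Results differ among labs and cabbage may behave differently, so she should test her nulls with a signal independent of k.

Heat provides one. If converting all the starting substrate S0 yields heat Qtot, then cumulative heat Q(t) marks the fraction consumed:

S = S0 × (1 − Q(t)/Qtot).

Since power P(t) is dQ/dt, differentiating gives:

v = −dS/dt = S0 × P(t)/Qtot.

She should inject enzyme once, to about 5 nM, into a calorimeter holding 1 mM substrate at 37 °C, with or without 100 µM fraction, and record baseline-corrected power to completion. Inhibition lowers v at equal S while Qtot stays similar. She should then repeat at 25 µM, and rank by heat if only heat reveals inhibition there.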